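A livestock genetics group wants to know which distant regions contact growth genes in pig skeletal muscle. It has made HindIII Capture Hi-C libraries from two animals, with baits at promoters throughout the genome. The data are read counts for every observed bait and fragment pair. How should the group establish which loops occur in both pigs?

Begin with sampling. Suppose a loop raises the expected count to about nine reads on several neighboring fragments. Poisson noise alone has a standard deviation of √9 = 3, so chance largely decides which fragment is highest. If k fragments are equally likely to win, two libraries choose the same one with probability k × (1/k)² = 1/k. An exact join can therefore miss most shared loops.

Callers respond differently to this noise. Exact agreement is under 10% for ChiCMaxima and approaches 50% for GOTHiC, yet GOTHiC's calls can overlap active chromatin less often. Agreement alone cannot rank quality.

The procedure follows from these properties.

1. Trans counts are too sparse, and double capture creates false peaks, so remove trans and bait-to-bait pairs.
2. Neighbors share signal, so smooth each bait's counts within 1.5 Mb by loess, with span 0.05, separately for each pig.
3. Loops appear as peaks, so find maxima in sliding windows of 20 covered fragments. This is the most influential calling setting. Also try 50, which gives fewer, better-supported calls but favors short distances.
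4. Background falls with distance, so require smoothed signal above exp(mean(ln count)) for that bait's covered fragments in the same 30 kb distance bin.
5. Summits still wander. For a call at x, compute d = min |x − y| over the other pig's calls y for that bait.
6. Choose a tolerance T from the distribution of d, starting at 20 kb, and keep calls with d ≤ T. This step recovers what the exact join loses.
7. Report the fractions of each pig's calls with d = 0 and d ≤ T.

Experience differs among labs, so check that this holds in pig muscle by overlaying quantile-normalized, smoothed profiles. The cost is resolution, since a 20 kb match cannot single out an enhancer. The maxima also carry no significance score.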